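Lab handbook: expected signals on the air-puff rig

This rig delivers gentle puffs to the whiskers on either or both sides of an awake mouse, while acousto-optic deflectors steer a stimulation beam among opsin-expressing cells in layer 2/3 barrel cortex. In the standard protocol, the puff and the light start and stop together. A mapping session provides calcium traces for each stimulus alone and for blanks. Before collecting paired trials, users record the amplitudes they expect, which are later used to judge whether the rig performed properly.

1. Sort the targets using trials reserved for that purpose. Calculate the area under the ROC curve (AUC) for contralateral versus ipsilateral puffs to obtain preference. Calculate 2 × AUC − 1 for puffs versus blanks to obtain responsiveness. Reserving trials prevents selection noise from biasing the expected amplitudes.

2. Record each class's mean light response, P, and puff response, S. Keep classes apart even in hand-picked ensembles, because well-tuned, light-sensitive cells are scarce and vanish in an overall mean.

3. Write down P + S for well-driven cells that prefer contralateral puffs. Take nothing off for inhibition. Although the puff recruits plenty of it, these cells add their responses on average, and a blanket deduction would make normal signals look too large.

4. Write down P + S − D for untuned and ipsilateral-preferring cells, initially using D = 0.1 ΔF/F. These cells bear the net suppression. For example, P = 0.30 and S = 0.02 give 0.22. Someone expecting 0.32 might wrongly blame the laser.

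5. Calibrate D with interleaved puff, light, paired and blank trials. For every class and session, subtract the paired response, C, from P + S. The default is thinly supported and may shift with indicator, timing, power or P itself. Size this calibration for a spread of about 0.1 between target groups, and allow for D being smaller than expected.

6. Graph D against responsiveness. It should fade towards zero in the most responsive cells, which confirms that the split is useful on this rig.

7. Graph C − P against the puff response of responsive, untargeted neurons across sessions. Stronger network responses should go with deeper suppression. Take their values from puff-only trials, since photostimulation can trim them by about a fifth.

8. Report agreement in terms of fluorescence. Additive calcium signals do not show that spikes add or that a cell escapes inhibition.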